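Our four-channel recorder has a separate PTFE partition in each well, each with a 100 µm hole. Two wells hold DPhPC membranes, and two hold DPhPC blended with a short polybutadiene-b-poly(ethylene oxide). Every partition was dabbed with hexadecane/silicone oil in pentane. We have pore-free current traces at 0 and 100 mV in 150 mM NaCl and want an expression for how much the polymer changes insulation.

Ordinarily one subtracts lipid conductance from hybrid conductance, assuming that the shared pretreatment cancels. It cancels only if it affects both membranes equally.

Consider where the current comes from. Pentane evaporates, leaving an oil rim that supports the membrane. Each channel then records an offset plus leakage, so G = [I(V) − I(0)]/V.

Write G = B + X, where B is that composition's conductance with hexadecane alone and X is the excess with the silicone mixture. Your subtraction gives:

ΔG = [B(hybrid) − B(lipid)] + [X(hybrid) − X(lipid)].

DPhPC seals with either pretreatment, so X(lipid) is near zero. The hybrid reportedly leaks with silicone oil, so X(hybrid) survives and looks like poor insulation by the polymer.

To remove that term, fit silicone-free wells and partitions, apply 4% v/v hexadecane in pentane, and wait two minutes before adding buffer and forming membranes. Confirm by capacitance that none is an oil plug, then subtract.

The evidence is qualitative and covers one copolymer, so no numerical correction exists. To estimate X, measure several independent membranes of each composition with each oil.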